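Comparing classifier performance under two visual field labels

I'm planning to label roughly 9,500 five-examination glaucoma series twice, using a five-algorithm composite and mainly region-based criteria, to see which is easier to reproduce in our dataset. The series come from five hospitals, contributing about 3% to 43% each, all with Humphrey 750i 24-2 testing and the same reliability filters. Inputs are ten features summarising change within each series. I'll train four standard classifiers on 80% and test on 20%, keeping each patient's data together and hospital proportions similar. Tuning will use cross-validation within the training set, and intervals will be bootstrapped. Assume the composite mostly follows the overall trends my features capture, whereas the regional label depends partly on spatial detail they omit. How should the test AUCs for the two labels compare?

A classifier can only reproduce the part of a label that its inputs carry. Your features capture most of what drives the composite, whereas two series with similar summaries could receive different regional labels depending on where the deterioration lies. Tuning cannot recover that missing information.

Having the same hospitals on both sides of the split could let the models use site patterns. To change the ranking, however, the features would have to identify the hospital, and hospital would have to predict the regional label well enough to replace the missing spatial detail. That is unlikely with ten change summaries, a common instrument and test pattern, and identical reliability filters. Both labels are also evaluated on the same series, with patients kept separate from training.

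About 1,900 test series should resolve a moderate gap, using a paired bootstrap by patient. Expect higher test AUCs for the composite, probably with all four classifiers, and lower but still above-chance AUCs for the regional label, with the gap depending on how much the omitted detail matters.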